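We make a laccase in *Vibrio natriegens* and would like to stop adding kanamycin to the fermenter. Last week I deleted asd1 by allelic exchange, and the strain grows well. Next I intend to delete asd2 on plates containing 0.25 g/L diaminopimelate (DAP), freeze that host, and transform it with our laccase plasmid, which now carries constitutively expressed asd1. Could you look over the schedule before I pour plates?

Move the transformation ahead of the second deletion. Added DAP does not appear to rescue *V. natriegens* that cannot make it, possibly because import is poor, so your intermediate host would probably never grow. Your first deletion was easy because asd2 still worked.

Check that the laccase plasmid is compatible with the editing vector and lacks its homology arms. Introduce it, then delete asd2 on ordinary salt-supplemented medium with kanamycin. Confirm by flanking PCR and sequencing. The evidence comes from one strain background, so edit an empty-vector control on DAP alongside.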